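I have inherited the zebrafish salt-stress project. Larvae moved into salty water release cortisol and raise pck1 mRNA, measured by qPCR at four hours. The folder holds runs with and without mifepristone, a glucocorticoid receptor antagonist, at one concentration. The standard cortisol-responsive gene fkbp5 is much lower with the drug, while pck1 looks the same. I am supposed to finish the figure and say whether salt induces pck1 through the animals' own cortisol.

The drop in fkbp5 tells me the drug got in, but I need to know whether it blocked enough signaling to matter for pck1. Two genes under one receptor can plateau at very different hormone levels. If pck1 needs only a trace of cortisol, I could remove nine tenths of the signal and still see full induction.

First, I will bathe unstressed larvae in a cortisol dilution series and measure both transcripts at four hours, extending the series downward until pck1 matches vehicle.

Second, I will estimate the blockade required. A competitive antagonist at concentration B, with dissociation constant K, turns a ligand concentration L into an effective L/(1 + B/K). That value has to land near the foot of the pck1 curve. Because bath and tissue concentrations differ, I will also locate the drug-treated fkbp5 level on its own curve. If the corresponding cortisol dose still saturates pck1, the existing runs cannot answer the question.

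Third, and most importantly, I will titrate mifepristone against a cortisol dose that fully induces pck1 and covers plausible exposure during stress. I want a concentration that brings pck1 itself close to baseline in healthy larvae. Mifepristone can be a partial agonist, so I must watch the drug-only group.

Fourth, I will run vehicle, salt and cortisol together, each with and without that concentration.

Fifth, I will knock down cortisol synthesis and measure the hormone in larvae and water, remembering that partial depletion could also leave pck1 saturated. If only knockdown works, incomplete blockade, another receptor and off-target effects all remain possible.

If the drug stops cortisol from inducing pck1 but leaves the salt response intact, I can argue for glucocorticoid receptor independence under these conditions. If the cortisol control fails, my legend will say that adequate blockade was not shown and a contribution remains possible.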